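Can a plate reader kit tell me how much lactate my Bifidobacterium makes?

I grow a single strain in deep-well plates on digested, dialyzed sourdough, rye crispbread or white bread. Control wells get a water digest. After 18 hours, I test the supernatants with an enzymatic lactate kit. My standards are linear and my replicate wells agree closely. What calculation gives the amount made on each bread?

Best answer: The usual first move is to subtract the water wells from the bread wells. That works only if they began with practically equal lactate. Bread, especially sourdough, can contain lactate already, and you cannot assume dialysis removed it all. Your kit detects it regardless of origin, and replicate wells will reproduce the error faithfully.

Repeat the plate and remove an aliquot from every well, controls included, immediately after adding cells. Spin these down promptly, freeze the liquid and assay it alongside the 18-hour samples. Then use:

Bread effect = (bread at 18 h − bread at 0 h) − (water at 18 h − water at 0 h).

Give each bread its own initial reading, and report it with the change and replicate spread. The bread with the highest final lactate could turn out to have the smallest gain.

Carryover has not been widely characterized, so check yours by testing uninoculated digest. Its concentration times its fraction of the well volume, plus lactate from medium and inoculum, should match the initial reading.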